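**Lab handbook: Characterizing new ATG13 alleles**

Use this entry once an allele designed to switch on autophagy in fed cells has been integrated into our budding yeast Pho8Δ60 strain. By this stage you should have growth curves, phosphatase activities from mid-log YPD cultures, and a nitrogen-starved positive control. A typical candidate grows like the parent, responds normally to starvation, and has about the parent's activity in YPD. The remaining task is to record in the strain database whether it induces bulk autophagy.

1. Enter the YPD result as inconclusive. Growth dilutes activated reporter, leaving a signal above background of roughly flux × doubling time / ln 2. Equal growth rates still shrink the gap between strains, and starved controls escape the problem because they barely divide.
2. Keep three cultures per strain in log phase overnight at 30 °C, preferably in synthetic medium, where growth is slower. Adjust to OD600 0.3 and take a baseline sample.
3. **Arrest division so that signal can accumulate.** Add one volume of fresh 2 M hydroxyurea in medium to nine volumes of culture, giving 200 mM. Keep an untreated portion growing. Never substitute rapamycin, which itself induces autophagy.
4. Collect 15–20 OD units at four and eight hours, tracking OD to confirm slowing.
5. Compare protein-normalized activities. A mutant-only rise indicates induction, whereas a parental rise suggests drug stress.
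6. Verify that Sch9 Thr737 stays phosphorylated, showing active TORC1, and that the signal needs Atg17 but not Atg19, indicating bulk autophagy.

This approach rests on one Atg13 allele, with dilution inferred. Confirm positives by finding autophagic bodies in untreated pep4Δ derivatives by electron microscopy.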